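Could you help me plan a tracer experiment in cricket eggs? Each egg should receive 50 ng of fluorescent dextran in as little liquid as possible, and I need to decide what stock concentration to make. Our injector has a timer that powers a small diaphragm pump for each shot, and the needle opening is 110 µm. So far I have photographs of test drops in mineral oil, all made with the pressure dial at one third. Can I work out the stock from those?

Your timer starts the motor for every shot, which makes that low dial setting important. Liquid emerges only above the tip's capillary threshold, and a weakly driven pump probably gets there slowly and inconsistently. It needs longer pulses to fire reliably, so expect about twice the minimum volume available at full pressure.

Recalibrate before making the stock. Turn the pressure to maximum and fire 10 ms shots into oil, with no restrictor. Shorten the pulse by 1–2 ms at a time, photographing several drops beside a scale at each setting and calculating V = πd³/6 from their diameters. When shots fail or scatter jumps, return to the last stable duration.

Then divide 50 ng by the mean volume. If that is 25 nL, a reasonable first guess, make 2 mg/mL. Confirm the volume with the finished solution, allowing roughly 15% scatter, and reduce pressure if it jets.

These sizes rest on limited evidence. Eggs also exert backpressure, so check pressure, duration and tolerance of the volume on spare eggs first.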